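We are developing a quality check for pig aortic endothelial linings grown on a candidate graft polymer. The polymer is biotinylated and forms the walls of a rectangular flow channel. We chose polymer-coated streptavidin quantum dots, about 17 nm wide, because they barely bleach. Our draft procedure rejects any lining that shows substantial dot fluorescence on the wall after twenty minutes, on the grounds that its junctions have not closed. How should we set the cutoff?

A cutoff on dot signal could reject linings whose junctions are sound. These dots appear to travel through cell bodies, and their resting apparent permeability can be about four times that of much smaller avidin. Size ranks tracers only when they share a route.

Judge the junctions with FITC-avidin and phycoerythrin-NeutrAvidin instead. First confirm linear fluorescence and excess binding capacity without cells. Perfuse 0.1 µM tracer in 1% albumin, record the luminal signal I₀, and image the captured signal I after a brief flush every two minutes for twenty minutes. Using amounts from the same segment, calculate P = (dI/dt)(V/A)/I₀, where V/A = ab/[2(a+b)] for width a and height b. Set your cutoff from protein values in linings with continuous junctional staining.

The dot behavior is not established for pig cells or your polymer, so check it on a spare lining. Diffuse deposits under cell bodies suggest a transcellular route, while lines and corner spots indicate junctions. Remove the cells to see whether the dots were captured or merely retained inside them.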